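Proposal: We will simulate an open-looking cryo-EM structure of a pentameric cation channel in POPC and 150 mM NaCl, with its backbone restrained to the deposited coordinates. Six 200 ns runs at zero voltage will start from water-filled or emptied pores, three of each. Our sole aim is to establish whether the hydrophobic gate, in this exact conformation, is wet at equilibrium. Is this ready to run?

Review: Bias from the initial water placement is the usual objection, but your two starting conditions will expose it. More interesting is that holding the gate still also immobilises the passages leading to it. When a narrow entrance cannot widen, it can limit the flow through everything beyond. In these channels, frozen side openings in the extracellular domain can cut inward current severalfold and create false rectification. A conductance calculation would therefore need about a microsecond of free relaxation without voltage, followed by restraint to relaxed, open snapshots.

Your entrances may well be too narrow. However, you are measuring equilibrium occupancy, which depends on the gate's local environment and the chemical potential of water, and not on how quickly ions arrive. Relaxation would also replace the very conformation you want to assess. Keep the deposited restraints, run all six simulations, and report gate occupancy once the two sets agree.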